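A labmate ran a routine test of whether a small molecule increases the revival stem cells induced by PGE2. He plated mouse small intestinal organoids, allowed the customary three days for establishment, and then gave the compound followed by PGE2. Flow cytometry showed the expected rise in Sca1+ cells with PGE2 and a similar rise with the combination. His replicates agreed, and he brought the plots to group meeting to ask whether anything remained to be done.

Most people would try a higher dose next, but an earlier dose should come first. For approximately 72 hours after plating, these organoids have a temporary rise in YAP activity, which promotes the revival state. Waiting for them to establish lets it ebb. A molecule that works by holding YAP on can thus enhance on Day 1 and lose its whole effect by Day 3. His PGE2 response gives no protection against this error, because PGE2 remains effective in older cultures.

He should keep the concentration and begin compound or vehicle the day after plating. After 24 hours he should replace the treatments, adding 500 nM PGE2 to half the wells of each, and collect everything 24 hours later. Parallel wells with 500 µM melatonin will show whether the schedule can reveal an enhancer. For each biological replicate, he should subtract the compound's gain over vehicle from the combination's gain over PGE2, and look for a consistently positive remainder.

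Support for this timing effect is limited to one compound at a high dose, so his negative may hold. Running both start days with identical exposure lengths will tell him.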